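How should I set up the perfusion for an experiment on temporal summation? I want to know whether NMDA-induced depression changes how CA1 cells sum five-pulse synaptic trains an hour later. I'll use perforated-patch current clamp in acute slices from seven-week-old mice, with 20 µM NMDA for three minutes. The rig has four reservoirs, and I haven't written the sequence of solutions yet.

Best answer: Most people would worry about dialysing away the plasticity machinery, but your perforated patch keeps those proteins inside.

The harder part is getting a brief chemical stimulus to be brief inside a piece of tissue. Agonist stays behind after the supply stops, and excitation that favours further excitation may carry on with very little of it. In this case, depolarization unblocks NMDA receptors by expelling magnesium, and retained NMDA probably keeps them conducting. You could lose cells before the second measurement, and end up studying summation only in resistant ones.

At this age, plain washout leaves some neurons permanently depolarized even after 20 µM for three minutes, so use three reservoirs. Make them all from saline containing 1.3 mM magnesium and 1 mM ascorbate. Run saline for the baseline, then NMDA, then immediately 100 µM APV for five minutes to block the receptors, and finally saline again. Prime the lines and match their delays. Depression survives this chase, but NMDA receptor responses are hidden until APV clears, so test your trains well afterwards and compare them with time-matched cells given only APV.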